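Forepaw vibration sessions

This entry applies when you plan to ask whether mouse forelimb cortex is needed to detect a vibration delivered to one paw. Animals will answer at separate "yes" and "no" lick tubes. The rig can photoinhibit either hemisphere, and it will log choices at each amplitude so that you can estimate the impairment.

Silencing either hemisphere can move yes/no answers. In mouse whisker detection, contralateral silencing promotes "no", ipsilateral silencing promotes "yes", and bilateral silencing largely removes the bias.

1. Check this for paws, because it is unestablished there and whisker results vary by lab.
2. Compare each side with interleaved unlit trials, including zero amplitude, because subtracting opposite shifts inflates impairment.
3. If ipsilateral answers shift, inhibit both sides to test for cancellation.
4. Accept an ipsilateral control only when recorded suppression leaves "yes" rates and false alarms unchanged, within narrow confidence intervals.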